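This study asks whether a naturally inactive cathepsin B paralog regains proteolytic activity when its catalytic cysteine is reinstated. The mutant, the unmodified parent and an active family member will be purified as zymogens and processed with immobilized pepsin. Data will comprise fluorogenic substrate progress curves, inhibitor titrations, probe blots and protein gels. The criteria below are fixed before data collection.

The primary comparison will be the blank-subtracted initial slope of the mutant against that of the identically prepared parent. Because a revived enzyme may rapidly degrade itself, activation time will be chosen from a time course concentrated in the first few minutes. Samples will be read immediately after addition of 10 µM pepstatin A and bead removal.

Rescue will be declared when mutant cleavage is reproducible and increases with processing and concentration, while parent and pepsin-only mock remain at background. Protein digestion in pepstatin will provide confirmation. A run is interpretable only if gels show intact, processed parent. Comparable parent activity will prompt a search for contamination.

Inhibition and labeling will be descriptive outcomes. Other substitutions may disturb ligand binding despite restored catalysis, so requiring either would risk a false negative. E-64 and CA-074 will be tested at 0.01–100 µM, with residual activity calculated as inhibited slope divided by vehicle slope, both blank-subtracted and preincubated for fifteen minutes.

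Evidence on such resistance is limited, and full sensitivity remains possible. Resistant activity will be rechecked in an independent preparation.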